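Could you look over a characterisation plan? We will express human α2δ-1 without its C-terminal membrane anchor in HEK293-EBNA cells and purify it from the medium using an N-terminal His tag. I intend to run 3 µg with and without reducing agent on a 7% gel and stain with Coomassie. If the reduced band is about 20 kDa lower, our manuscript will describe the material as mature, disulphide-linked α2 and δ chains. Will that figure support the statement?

No. You should see that drop, but this secreted protein shows it while remaining mostly a single chain. The main reduced species keeps both its C-terminus and its mass, so the shift is not loss of δ. Its cause is unknown. To support a statement about processing, you need to follow the piece that is supposed to leave.

1. Obtain an antibody against δ, or make a C-terminally tagged version. Your present His tag stays with the large chain whether or not it has been cut.
2. Prepare matched samples with and without DTT, and heat them equally.
3. Replace the 7% gel with one that retains products of 10–25 kDa, such as a gradient gel. Blot it and probe for δ or the C-terminal tag.
4. Locate the signal in the reduced lane. Signal in the shifted main band represents uncleaved protein, while signal that moves to a small band represents cleaved protein. Expect the main band to keep it. With a C-terminal tag, you may also see a minor band near 25 kDa, probably δ from a small cleaved fraction.
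5. Incubate two further aliquots in PBS overnight at 4 °C, one with 10 mM DTT and one without. Desalt them and run linear-mode MALDI-TOF in sinapinic acid.
6. Compare the two masses with each other, since the sequence mass omits glycans. Cleaved protein would lose about 11 kDa plus any glycans on δ. Expect essentially no change.
7. If blot and mass disagree, first try repeating the reduction under denaturing conditions, because incomplete reduction could conceal cleavage.

Neither measurement provides an exact percentage, so word your conclusion around the main species. Describe it as two chains only if reduction removes its C-terminus and the matching mass. If it keeps both, write that the preparation is mostly uncleaved.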